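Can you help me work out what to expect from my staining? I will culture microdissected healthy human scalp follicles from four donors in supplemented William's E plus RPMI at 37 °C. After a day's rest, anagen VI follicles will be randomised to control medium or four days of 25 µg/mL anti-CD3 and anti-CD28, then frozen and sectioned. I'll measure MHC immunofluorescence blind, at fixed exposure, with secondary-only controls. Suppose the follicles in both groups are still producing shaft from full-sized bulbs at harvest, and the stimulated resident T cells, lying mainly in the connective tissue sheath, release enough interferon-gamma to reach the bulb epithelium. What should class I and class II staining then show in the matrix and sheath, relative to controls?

The anagen bulb maintains immune privilege partly by keeping MHC class I very low and class II essentially absent in its epithelium. The connective tissue sheath lies outside that protection and normally contains class I-positive cells and scattered class II-positive macrophages. Interferon-gamma signals through STAT1 to raise class I and beta-2-microglobulin, and induces class II through CIITA, well within four days.

Damage or catagen could alter MHC staining independently, and interferon-gamma can promote regression. However, regression shrinks the matrix and stops shaft production, and both your groups retain full-sized, productive bulbs, so it is unlikely to account for the difference.

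Expect stimulated follicles to show clearly increased class I in the matrix and proximal outer root sheath, against faint staining in controls. Class II should appear in that normally negative epithelium, probably more weakly and patchily, especially in the matrix. The connective tissue sheath should show brighter class I and more class II-positive cells above its existing baseline. The magnitude will vary among donors, but the pattern indicates collapse of bulb immune privilege.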